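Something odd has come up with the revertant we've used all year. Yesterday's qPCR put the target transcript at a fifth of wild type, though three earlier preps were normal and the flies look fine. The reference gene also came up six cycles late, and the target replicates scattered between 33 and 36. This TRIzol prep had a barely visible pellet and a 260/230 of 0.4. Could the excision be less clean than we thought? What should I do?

This is almost certainly a bad RNA prep, and no reason to doubt the excision. A reference six cycles late means roughly 60-fold less amplifiable template, and target values of 33 to 36 are too noisy to quantify. The tiny pellet suggests low yield, while the 260/230 suggests guanidine or phenol carryover.

1. Extract again from 10 to 20 flies alongside wild type, adding glycogen at precipitation and washing twice with 75% ethanol.
2. Reverse transcribe equal amounts of RNA, and run an earlier good cDNA on the same plate. If that is late too, check the qPCR reagents.
3. Sequence across the excision site and check for a stock mix-up only if the target stays low with a normal reference.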